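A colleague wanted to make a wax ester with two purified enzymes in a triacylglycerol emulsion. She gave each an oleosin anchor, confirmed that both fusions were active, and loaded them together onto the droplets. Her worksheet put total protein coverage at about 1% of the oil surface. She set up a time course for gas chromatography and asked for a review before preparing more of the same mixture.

The number to notice is the 1% coverage, which leaves nearly all of the interface free of protein. Loading both enzymes together is reasonable, and she should continue.

Co-anchoring becomes a concern when proteins have to share scarce surface, as they appear to on the lipid droplets of cells overexpressing several fusions. One enzyme can then reduce the abundance of another, and the pair may make less product than the better fusion would with its partner left soluble. Findings on that penalty vary between labs, so anyone working near the surface's capacity should check with that comparison. Her emulsion has ample room for both proteins, and she has already established that the anchors leave them active. A preliminary screen of singly anchored arrangements would address a shortage she does not have.

She can prepare the next batch at the same ratio of protein to oil. The ordinary controls are enough: include a blank without enzyme, add an internal standard before extraction, run replicates, and take rates from the linear part of the time course.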